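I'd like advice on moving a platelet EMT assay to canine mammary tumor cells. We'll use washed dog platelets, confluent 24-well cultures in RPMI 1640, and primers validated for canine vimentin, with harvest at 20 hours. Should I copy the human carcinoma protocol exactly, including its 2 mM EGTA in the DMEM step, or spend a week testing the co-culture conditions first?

Primer mismatch is the obvious fear in a new species, but your validation covers that.

What concerns me is an additive whose dose was set against something in a different liquid. When a little restraint keeps a responsive component from firing early, too much may stop it working altogether, and the right amount moves with the background.

In DMEM, about 1.8 mM calcium can blunt platelet-induced EMT genes, probably through activation before contact. Roughly matching it with 2 mM EGTA can enhance vimentin induction, while going above 3 mM can nearly abolish it. RPMI has only about 0.4 mM calcium before serum, so copying the dose means a large excess. I suspect that you'd wrongly call the dog cells unresponsive.

Take the week. Work out total calcium, including serum, and try EGTA at zero, half, three-quarters, one, one and a quarter, and twice that concentration, immediately before platelets. Dog cells may gain nothing, so choose a dose only if it raises induction and leaves attachment, buffer wells and TGF-β controls unchanged.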